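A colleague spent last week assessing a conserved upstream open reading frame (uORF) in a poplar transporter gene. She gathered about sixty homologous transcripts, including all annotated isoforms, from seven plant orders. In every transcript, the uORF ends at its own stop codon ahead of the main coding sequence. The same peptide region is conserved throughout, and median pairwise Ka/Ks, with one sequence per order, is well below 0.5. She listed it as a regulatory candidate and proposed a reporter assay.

Her reading is sound, and the assay should proceed. Extra care is needed when some homologs carry the peptide within the main protein. Such records might reveal a misannotated N-terminus, yet true regulators also produce fused splice variants, so the fused fraction then has to be judged against known regulators. Here the ORFs are separate in every transcript and isoform. There are no conflicting records to weigh, and calibrating a cutoff would not change her decision.

She should build one reporter with the native leader and another with the conserved uORF region frameshifted, restoring the frame before the stop codon. That changes the peptide while keeping its start and stop. For each construct, she should normalize activity to a co-transfected control and divide by normalized reporter mRNA, so that differences in transcript abundance are not mistaken for translational effects.

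Higher translation from the mutant would support sequence-dependent repression. Equal translation would leave the matter open, since the peptide might need a metabolite or a particular growth condition. Until then, calling it a candidate is appropriate.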